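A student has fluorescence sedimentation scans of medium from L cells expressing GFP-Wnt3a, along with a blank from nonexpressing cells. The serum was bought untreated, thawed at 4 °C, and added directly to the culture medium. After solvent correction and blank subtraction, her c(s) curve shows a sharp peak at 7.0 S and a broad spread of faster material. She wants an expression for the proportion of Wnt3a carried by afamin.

Each tagged molecule contributes fluorescence at the sedimentation coefficient of its complex. Assuming equal brightness, c(s) ds is proportional to the Wnt3a in the interval ds. The afamin-bound proportion is therefore

f = (area under the 7 S peak)/(total Wnt3a area).

Serum preheated to 56 °C forms less afamin complex, which would lower f and leave mostly large assemblies. Her serum went from a cold thaw straight into culture, so that concern does not apply. She should integrate as usual and report f. Finding about half the area in faster material is normal.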